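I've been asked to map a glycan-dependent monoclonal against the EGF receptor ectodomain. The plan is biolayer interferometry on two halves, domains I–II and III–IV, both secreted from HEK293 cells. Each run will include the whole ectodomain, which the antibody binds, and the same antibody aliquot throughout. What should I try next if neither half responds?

Dead antibody is the obvious fear, but the whole ectodomain in each run will rule on that. The weak point is my using big pieces to judge the small ones within them.

An epitope can be present in one construct and usable only in another, possibly because the cut changes access or glycan processing. Neither is proven. With two blank halves I'd be tempted to go larger, chase a site across the junction, and perhaps pass over the right domain.

On spike, an antibody can ignore a subunit while binding one of its domains strongly, even from the same cells. I can only suspect that here, so I'll check domains I, II, III and IV individually, beside the halves and the ectodomain. A responding domain will be just a lead. I'll remove its N-linked sites one at a time, complex ones too, and rebuild the informative mutations in the whole ectodomain to see whether binding falls there as well.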